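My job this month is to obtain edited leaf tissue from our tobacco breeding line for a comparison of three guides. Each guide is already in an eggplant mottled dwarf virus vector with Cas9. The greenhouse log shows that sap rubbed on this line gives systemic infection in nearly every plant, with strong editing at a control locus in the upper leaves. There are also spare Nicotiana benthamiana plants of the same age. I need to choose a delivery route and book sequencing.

When tobacco resists mechanical inoculation, I would use it as the rootstock under an N. benthamiana scion and inoculate the scion after healing, since that tends to edit tobacco much better than the reverse graft. The log, however, says that rubbing already infects this line systemically and gives strong editing. There is no entry barrier for a graft to bypass. I will inoculate the tobacco directly under insect-proof containment, sample young symptomatic leaves, and compare the guides by indel reads divided by total reads for each homeolog.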